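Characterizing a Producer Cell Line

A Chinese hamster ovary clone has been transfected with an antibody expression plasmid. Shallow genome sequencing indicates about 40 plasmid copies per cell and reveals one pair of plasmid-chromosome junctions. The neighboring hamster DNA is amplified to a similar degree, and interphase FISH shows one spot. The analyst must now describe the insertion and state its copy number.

Divide the copies among arrangements first. A plasmid-only tandem array has just two host junctions, so it can escape shallow sequencing, and neither one spot nor matching amplification excludes it. Digest genomic DNA with an enzyme that cuts the plasmid once, and probe a Southern blot for plasmid. Head-to-tail repeats give a plasmid-length band, whereas plasmid-host repeats give predictable junction bands. Multiply the junction bands' share of the signal by 40 to estimate the mapped array's copies. Confirm this by fiber-FISH with differently colored plasmid and flank probes, scoring plasmid-only fibers too.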